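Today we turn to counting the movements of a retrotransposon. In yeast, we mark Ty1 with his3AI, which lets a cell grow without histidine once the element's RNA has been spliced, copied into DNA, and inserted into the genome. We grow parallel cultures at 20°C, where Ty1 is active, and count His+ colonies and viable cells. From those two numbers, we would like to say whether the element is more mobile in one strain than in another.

Your genetics training tells you to saturate the cultures and run a fluctuation analysis. That assumes marked cells keep pace with their neighbors, which is unsafe here. Each insertion is inherited, yet the proportion of His+ cells can fall. Regrow a stationary culture, even at 30°C where new events are suppressed, and the proportion sinks as the doublings add up. Merely waiting until early stationary phase can reduce your apparent rate roughly sixfold. That size may differ in your background, so check by sampling both phases.

I want you to remember three rules. First, harvest in mid-exponential growth, at a density chosen from pilot curves. Going from five thousand to ten million cells per milliliter is a sensible design.

Second, give every strain equal doublings, calculated as log base two of the fold increase in viable cells. Slow growers get more hours.

Third, plate on selective and rich media the moment you harvest. When events are rare, scale up the volume.

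Then call your estimate an apparent rate, and tell your reader the phase and the number of doublings.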